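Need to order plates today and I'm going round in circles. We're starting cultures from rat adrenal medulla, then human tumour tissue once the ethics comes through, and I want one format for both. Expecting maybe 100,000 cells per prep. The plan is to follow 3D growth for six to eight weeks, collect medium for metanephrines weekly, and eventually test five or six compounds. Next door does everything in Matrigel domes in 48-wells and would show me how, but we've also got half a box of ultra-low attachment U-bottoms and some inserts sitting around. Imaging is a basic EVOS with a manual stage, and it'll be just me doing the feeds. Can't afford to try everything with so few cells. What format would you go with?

I'd go with ultra-low attachment 96-well U-bottoms, so order more of what you have. Adult chromaffin cells barely divide, and pooling them into one spheroid per well makes good use of small preps and is easy to follow on a manual stage.

1. Seed 5,000 cells in 150 µL, giving about 20 wells per prep. Spin at 200 g for three minutes and allow up to a week to aggregate.
2. Fill the outer wells with PBS to limit evaporation.
3. Change half the medium twice weekly, pipetting against the wall.
4. Image weekly. Stable size can be a healthy result, while rapid growth may mean fibroblasts.
5. Collect medium after a fixed interval and store it at minus 80 °C with a cell-free blank. Check early that your assay detects metanephrines from one well, and pool wells if it doesn't.

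Six compounds plus vehicle in triplicate need 21 wells, so seed 4,000 cells per well for those runs and save dose responses for separate preps.

If the cells stay loose after a week, add 2% Matrigel to the cold medium and let it warm before feeding. Next door's domes are the better fallback if you need to study outgrowth into matrix. If you use them for human pheochromocytoma, scan the whole well weekly and check outside the dome before feeding or harvesting, since in at least some cultures organoids form there while cells inside contract into a lump easily mistaken for one. I'd skip the inserts, which mainly suit tissue slices or co-culture.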